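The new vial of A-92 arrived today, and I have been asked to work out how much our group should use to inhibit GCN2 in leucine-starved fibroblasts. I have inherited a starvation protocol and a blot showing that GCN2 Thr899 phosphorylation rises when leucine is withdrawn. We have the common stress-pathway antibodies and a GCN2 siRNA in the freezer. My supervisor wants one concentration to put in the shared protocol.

The usual approach is to add inhibitor until the kinase's autophosphorylation disappears, but with A-92 that band can outlast the activity I care about. Phosphorylation of eIF2α may be blocked while Thr899 barely changes. I could end up rejecting a good vial, or recommending so much drug that it stresses the cells and raises phospho-eIF2α on its own.

My decision should rest on the substrate, then. I need blots for phospho-eIF2α (Ser51), total eIF2α and a loading control. I will test vehicle and 1.25, 2.5, 5, 10 and 20 µM, keeping our normal starvation medium and duration. Every condition also needs a fed partner. Other kinases act on Ser51, so without those partners I could mistake stress from the compound for leftover GCN2 activity.

For each sample, I will call the phospho-to-total eIF2α ratio R. The share of the response that survives is (R starved with drug − R fed with vehicle) / (R starved with vehicle − R fed with vehicle). The number for our protocol is the smallest concentration at which that share is about zero and the fed partner is no higher than baseline. A dark Thr899 band will not disqualify it. If Ser51 turns upward again further along the series, I have probably overshot.

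The siRNA gives me an independent check, since knockdown should suppress the rise and produce a similar phenotype. Should our starvation also engage PERK, PKR or HRI, the starved knockdown level becomes my target. I will not add drug to remove downstream effects that knockdown also leaves behind.

I cannot assume any of this transfers neatly to starved fibroblasts, because the evidence is narrow and findings differ between labs. I will run Thr899 alongside to see whether the two signals separate here, and note in the protocol that anyone changing cells or stimulus should titrate again.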